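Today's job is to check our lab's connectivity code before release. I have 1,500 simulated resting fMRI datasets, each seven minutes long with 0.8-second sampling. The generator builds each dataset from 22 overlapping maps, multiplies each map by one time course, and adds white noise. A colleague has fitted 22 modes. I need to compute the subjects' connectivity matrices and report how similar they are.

A large cohort with so few modes makes me pause. In real brains, a broad network contains several temporally distinct subcomponents. Forcing them into one time course probably produces false edges that vary between people. That is when I would run stochastic PROFUMO at 100 to 150 modes, verify that the additions survived, and expect sparser, more similar matrices.

Here, though, each map was multiplied by exactly one time course, and the fit has as many modes as there are sources. No network has subcomponents to merge. Extra modes could only come out empty, duplicate a source or describe noise. I will use the existing fit and do the ordinary analysis.

1. I will pair the fitted maps one to one with the generating maps by spatial correlation, correct any sign flips, and confirm that all 22 were recovered.
2. I will take each subject's time courses in that common order, standardise them, and form their correlation matrix C.
3. I will invert C + 0.01I to obtain Q, then calculate partial correlations as rᵢⱼ = −Qᵢⱼ/√(QᵢᵢQⱼⱼ).
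4. I will apply z = atanh(r) and keep the upper triangle, which holds 231 edges.
5. I will correlate these vectors for every pair of subjects and report the mean and spread.
6. I will put the generating time courses through an independent implementation of the same calculation, then compare both the individual edges and the between-subject similarity with ours.

If similarity is low and the generating time courses give the same answer, the simulated subjects simply differ, and I will report that. If the answers disagree, I will examine the noise level, the fit's convergence and our code. The release note will say that this test covers data with one signal per network, so it does not establish how many modes real scans need.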